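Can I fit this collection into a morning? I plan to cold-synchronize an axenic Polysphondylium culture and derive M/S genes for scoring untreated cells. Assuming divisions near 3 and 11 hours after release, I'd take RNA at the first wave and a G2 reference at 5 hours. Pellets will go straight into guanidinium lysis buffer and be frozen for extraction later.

Delayed extraction might seem risky, but frozen guanidinium lysates preserve RNA well.

Your short schedule, though, depends on the first visible response after an arrest marking the normal expression peak. RNA often leads the behavior it supports, and a recovering cell may run an atypical program.

In the related Dictyostelium, growth transcripts are already peaking as the first wave ends, and that cycle poorly reproduces normal M/S expression, probably because of the cold. If your amoeba behaves similarly, your "M/S" list could really mark G2. That is only a suspicion, but two samples can't settle it.

Book a long day and sample hourly through the second division, to about 13 hours. In Dictyostelium the recommended contrast is the run-up to that division, 5–7 hours, against growth at 3 hours, but you must derive your own times. Group genes by peak hour, find which groups overlap the cytokinesis and growth cluster markers of untreated cells, and contrast those hours.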